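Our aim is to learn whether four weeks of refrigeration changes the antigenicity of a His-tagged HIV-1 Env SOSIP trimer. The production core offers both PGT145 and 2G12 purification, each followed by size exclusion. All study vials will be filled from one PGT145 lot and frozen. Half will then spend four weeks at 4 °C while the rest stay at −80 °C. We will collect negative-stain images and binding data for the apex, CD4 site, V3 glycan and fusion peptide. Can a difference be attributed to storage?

Compare refrigerated and frozen vials directly, side by side and at equal trimer loading. Purification would complicate that comparison if the groups came from different antibody columns, because columns can recover different Env populations with altered binding at distant epitopes, even when all look native. Here every vial comes from one lot. Whatever PGT145 selected is shared by both groups, so no comparison of columns is needed.

The analysis will follow the usual steps.

1. Assign vials to the two storage conditions at random, with at least three per condition. Before testing, define the acceptable change in binding from the assay's known repeatability and the intended use of the protein.
2. On the test day, thaw the frozen controls by the procedure used for the refrigerated vials, so that each vial has been thawed once. Measure protein concentration in all of them.
3. Run analytical size exclusion and negative-stain microscopy to assess aggregation, dissociation and overall shape.
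4. Capture equal amounts through the His tag and titrate each antibody in replicate ELISA wells. Place both conditions on every plate, along with blanks lacking trimer.
5. Subtract background and fit the curves. Report refrigerated-to-frozen ratios for the plateau and the half-maximal concentration, with confidence intervals. Treat the vial as the unit of replication and average its wells.
6. Follow up any change by surface plasmon resonance, using matched capture levels, and examine both binding level and dissociation.

The conclusions will describe the stability of this lot. A reproducible difference will be attributed to storage, and an interval that straddles an acceptance limit will call for more vials. If all intervals fall within the limits and the trimers remain intact, we will approve four weeks of refrigeration. If any epitope clearly fails, we will keep the lot frozen until use.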